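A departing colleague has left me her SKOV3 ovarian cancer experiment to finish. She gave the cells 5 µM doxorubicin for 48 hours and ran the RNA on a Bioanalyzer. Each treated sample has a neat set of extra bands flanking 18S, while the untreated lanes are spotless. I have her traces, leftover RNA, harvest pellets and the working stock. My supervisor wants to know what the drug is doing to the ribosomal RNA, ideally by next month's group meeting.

I am tempted to write "site-specific cleavage", but clean cells on chemotherapy typically give a smear between 28S and 18S and below 18S. Mycoplasma can turn that into neat bands. Her replicates would all share an infected stock, and spotless controls cannot clear it.

So my first job is Mycoplasma PCR on her harvest pellets and working stock. Meanwhile, my slides will say "discrete bands, possibly due to contamination" and offer no mechanism.

If the PCR is positive, I will start again with clean cells or cured ones that have passed a retest. Bands turning into a smear would implicate infection. I need to see that myself, because the causal evidence is narrow and the mechanism unknown. Apoptosis and antiviral responses can also give bands, so any that persist in clean cells deserve follow-up.

Next I will cover 1–10 µM over 24–72 hours, extracting untreated cells in each batch. If those stay intact while smearing rises with exposure, poor handling is an unlikely explanation.

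For each trace, I will calculate the disruption index as total abnormal area / (28S area + 18S area), counting the diffuse signal within fixed boundaries and normalizing to its matched control. I should not expect to match published numbers from the proprietary algorithm. My doses need to leave more than about 5 ng/µL of RNA, and I will report unscorable samples so that I do not understate the damage.

Northern probes against both ends of 28S will check where the fragments come from. Bacterial rRNAs at roughly 1.5 and 2.9 kilobases could fool me, although a human origin would still leave infection as a possible cause.

Finally, I will look for counts below the pretreatment number, no regrowth after washout, and more sub-G1 DNA. A low index alone would not show survival. If the clean cultures support it, I will report disruption associated with cell death and leave the enzyme and pathway open.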